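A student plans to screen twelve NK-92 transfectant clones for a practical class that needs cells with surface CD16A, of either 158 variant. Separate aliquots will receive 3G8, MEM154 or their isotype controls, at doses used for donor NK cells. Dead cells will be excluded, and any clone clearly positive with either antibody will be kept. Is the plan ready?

Staining conditions are being carried from one kind of cell to another. Such transfers can push a weak responder down to background, which causes an error if a decision rests on that negative. Indeed, the V-selective antibody MEM154 can barely stain NK-92 cells expressing 158V, probably because they have far less receptor than donor NK cells. Anyone typing these clones could wrongly call them F.

This student, however, assigns no variant. The antibody 3G8 detects both forms on such transfectants, and one positive stain is enough to keep a clone. A faint MEM154 result may well occur, but it cannot remove a 3G8-positive clone from the list.

The plan is ready. Stain as proposed, compare each antibody with its isotype control, and expand the positive clones, labelled simply as CD16A-positive.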